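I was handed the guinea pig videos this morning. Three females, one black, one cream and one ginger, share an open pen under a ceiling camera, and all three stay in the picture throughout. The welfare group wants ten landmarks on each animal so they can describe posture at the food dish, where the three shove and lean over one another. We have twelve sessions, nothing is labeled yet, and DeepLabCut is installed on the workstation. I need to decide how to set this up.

Most people would start a multi-animal project, since there are three animals. But that mode has to detect points, assemble bodies and link them over time, and at the dish it will drop points and swap identities. Extra labeling would barely help.

The coats already show who is who, so I can put identity into the landmark names. I will create a single-animal project with `multianimal=False` and define 30 parts, such as `black_nose`, `cream_nose` and `ginger_nose`, with skeleton links only within each animal. That mode predicts every named part in every frame.

I will label all three animals in each frame, favoring feeding scrums, and add about 200 frames per round until held-out accuracy stops rising.

The evidence is limited and mostly from mice, so I should compare both modes on hand-labeled frames kept out of training. My score will be correct points divided by all hand-labeled points, because dividing by predicted points would hide the gaps. Forced predictions can land in the wrong place, so I will also flag jumps and impossible body lengths.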